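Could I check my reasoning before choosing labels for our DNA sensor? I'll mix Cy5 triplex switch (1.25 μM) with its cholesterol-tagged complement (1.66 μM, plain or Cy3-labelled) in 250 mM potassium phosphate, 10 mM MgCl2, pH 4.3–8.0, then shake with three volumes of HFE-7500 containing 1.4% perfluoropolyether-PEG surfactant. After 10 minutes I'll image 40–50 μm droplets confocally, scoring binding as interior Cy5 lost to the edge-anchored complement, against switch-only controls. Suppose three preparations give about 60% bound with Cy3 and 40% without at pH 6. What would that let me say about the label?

I'll start with whether anything runs out. Binding 60% of the switch uses 0.75 μM of the 1.66 μM complement, so there is enough partner. A 45 μm droplet has 7.5 μm³ of volume per μm² of surface, so anchoring all the complement gives roughly 7,500 strands per μm², about 11 nm apart. That leaves room for 2 nm wide duplexes, with electrostatics screened within a nanometre. Diffusion to the edge takes seconds, and micromolar hybridisation typically takes seconds to minutes, so ten minutes is reasonable, although triplex opening could slow it.

Could Cy3 simply pull more complement to the interface? The switch-only control wouldn't show that. But if both samples were really 60% hybridised, at least a third of the plain duplexes would have to remain unanchored, with Cy3 recruiting them. Both complements carry cholesterol, a much stronger hydrophobic anchor than Cy3, and the roughly millimolar surfactant outnumbers them thousands of times. The dye mostly meets hydrated PEG and has little affinity for fluorinated oil, so I think an effect that large is unlikely.

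I also wonder about energy transfer from Cy3 to Cy5, but that would alter the rim's brightness. You are measuring the free switch left inside, so with direct Cy5 excitation it hardly matters.

For simple one-to-one binding, I get apparent dissociation constants of roughly 1.7 μM without Cy3 and 0.6 μM with it. That is about 2.6 kJ/mol, comfortably within what a cyanine dye stacking on DNA can supply.

I would conclude that Cy3 is not a neutral label here: it favours the bound state, by about threefold in apparent affinity at pH 6. That applies to this label position, with Cy5 on the partner, in these droplets, and does not identify the mechanism. Your full pH series will show how far the switching midpoint moves, and you should calibrate the sensor with the exact labels you will use.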